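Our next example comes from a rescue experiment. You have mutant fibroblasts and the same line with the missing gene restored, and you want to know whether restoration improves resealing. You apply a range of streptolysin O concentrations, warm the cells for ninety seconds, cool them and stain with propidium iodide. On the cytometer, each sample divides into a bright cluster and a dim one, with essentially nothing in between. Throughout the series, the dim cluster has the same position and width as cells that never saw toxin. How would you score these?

Look at where the dim cluster sits. It coincides with the unexposed cells, which tells you that its members are keeping the dye out as well as if they had never been wounded.

Why do I look there? When cells close only some of their lesions, a trickle of dye can enter. The dim peak then creeps to the right, or cells collect in the gap, and a boundary in the valley credits them with a repair they haven't finished. Here you have neither sign, even with a short recovery and at your highest concentration. These cells are either sealed or open.

So do the ordinary thing. Put your gate in the valley, hold it steady, and plot the bright percentage against concentration for both lines, including the zero-toxin samples. Provided your usual calcium-free controls show equal wounding, fewer bright cells in the restored line means better repair.

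Laboratories differ on whether they see partial resealing, so make that quick comparison with unexposed cells in your own work. In this example, it supports the valley gate.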